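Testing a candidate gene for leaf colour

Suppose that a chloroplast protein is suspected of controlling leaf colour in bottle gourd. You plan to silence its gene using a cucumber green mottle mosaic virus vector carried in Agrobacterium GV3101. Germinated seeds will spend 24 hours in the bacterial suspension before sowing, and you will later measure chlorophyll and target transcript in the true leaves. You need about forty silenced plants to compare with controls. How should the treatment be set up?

The choice that matters most is the density of the suspension, which should be OD600 0.4. It is tempting to borrow the 0.8–1.0 used for injecting cotyledons, but in this soak a dense suspension silences fewer seedlings. With a phytoene desaturase (PDS) marker, which bleaches silenced tissue, expect about nine in ten seedlings to bleach at 0.4 and only about a quarter at 1.0. At those rates, forty silenced plants would take roughly 45 seedlings or 160, respectively. Whether 0.4 really beats 0.6 is less clear. The cause is also unsettled: surplus bacteria might stress the seedlings, provoke defences or use up oxygen around the seeds.

1. Germinate seeds until the radicles are 1–4 cm long, allowing spares for losses.
2. Grow separate cultures carrying the candidate construct, the PDS construct and the empty vector.
3. Collect the cells and resuspend them in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone.
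4. Adjust each suspension to OD600 0.4. For example, 16 ml at 1.0 plus 24 ml of buffer makes 40 ml. Confirm the reading.
5. Place the seeds in 9 cm dishes and add about 40 ml per dish, leaving the radicles partly exposed.
6. Keep the dishes dark at 20–23°C for 24 hours, then blot the seeds and sow them.
7. Three weeks after sowing, count survivors and bleached PDS plants per seed treated to see how well delivery worked.
8. Measure chlorophyll and target transcript in matching leaves of candidate and empty-vector plants. Green leaves tell you little about the gene unless its transcript has fallen.

The best density has not been established for other species, vectors or soak times, so any such change calls for a PDS comparison of 0.2, 0.4 and 1.0 first. For the experiment described here, soak all three groups at 0.4.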